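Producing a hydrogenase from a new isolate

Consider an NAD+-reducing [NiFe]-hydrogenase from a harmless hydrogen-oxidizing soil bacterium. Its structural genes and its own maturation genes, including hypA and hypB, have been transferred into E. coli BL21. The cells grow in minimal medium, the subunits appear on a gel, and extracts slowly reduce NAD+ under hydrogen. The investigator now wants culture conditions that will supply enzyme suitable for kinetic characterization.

The customary approach is to take the nickel concentration from a published protocol. However, the optimum varies among laboratories and systems for reasons not yet understood. Cupriavidus necator soluble hydrogenase in M9 autoinduction requires only 1 µM, with or without a permease, and 25–100 µM leaves activity unchanged or lower. The regulatory hydrogenase of that species, induced with IPTG, can gain up to 100 µM even with a permease. Both figures rest on limited evidence, so step 4 matters most.

1. Estimate minimum demand. For one nickel per complex, divide yield in mg/L by mass in kDa to obtain µM. Incomplete uptake makes the real requirement higher.

2. Review the genes. For the Cupriavidus soluble enzyme, the permease HoxN1 doubles or triples activity, although high doses then impair activity and growth. Additional nickel cannot reproduce this benefit and only partly remedies an absence of HypA and HypB.

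3. Allow slow maturation, since IPTG may yield inactive soluble enzyme. Try M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin, at 22–25°C for 36–40 hours. Sample several harvest times, because a few extra hours can cost most of the activity.

4. Grow triplicate cultures at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, recording growth.

5. Lyse under argon with 50 mM succinate. Measure H2-dependent NAD+ reduction with 5 µM NADH to remove the activation lag. Specific activity in U/mg equals (ΔA340 per minute × assay volume in mL)/(6.22 × path length in cm × mg protein).

6. Choose the lowest dose that attains the maximum. Good Cupriavidus extracts give about 2–3 U/mg, or 4–7 with the permease, though a new enzyme may differ. Much lower values warrant examining induction, harvest and lysis as well.

Repeat the series after switching to rich medium or host maturation proteins, since either may demand far more nickel.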